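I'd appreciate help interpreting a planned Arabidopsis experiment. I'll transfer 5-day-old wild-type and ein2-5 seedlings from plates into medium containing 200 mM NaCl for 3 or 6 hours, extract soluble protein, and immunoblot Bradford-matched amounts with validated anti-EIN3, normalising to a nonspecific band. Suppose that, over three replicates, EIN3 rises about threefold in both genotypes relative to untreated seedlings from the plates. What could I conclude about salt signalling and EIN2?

EIN3 normally turns over within tens of minutes through EBF1 and EBF2, so three to six hours allows ample time for a new level to be reached. A threefold rise could result from roughly threefold slower degradation or faster synthesis.

The untreated seedlings differ in handling as well as salt. Transfer or submersion can generate or trap ethylene, which could contribute in wild type. However, ein2-5 is essentially unresponsive to ethylene, so that route cannot explain its rise. Handling would need to triple EIN3 by a separate route and sustain it for many protein half-lives. With light, temperature and sugar unchanged, a brief disturbance is unlikely to do so, whereas 200 mM NaCl imposes a continuous stress of roughly 0.9 MPa. A salt-free transfer is a sensible confirmation, and should show little change in the mutant.

Basal EIN3 is very low in ein2-5, so its fold change is sensitive to background subtraction. This could alter the exact ratio, but would not readily create a reproducible increase in a validated band. Equal fold changes also need not mean equal amounts, which should be compared on the same blot.

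The supported reading is that salt treatment can raise EIN3 through a route that does not require EIN2. This does not exclude an additional EIN2-dependent contribution in wild type. A cycloheximide chase with transcript measurements would distinguish stabilisation from synthesis, and roughly 400 mM mannitol would show whether the trigger is osmotic or specific to salt.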